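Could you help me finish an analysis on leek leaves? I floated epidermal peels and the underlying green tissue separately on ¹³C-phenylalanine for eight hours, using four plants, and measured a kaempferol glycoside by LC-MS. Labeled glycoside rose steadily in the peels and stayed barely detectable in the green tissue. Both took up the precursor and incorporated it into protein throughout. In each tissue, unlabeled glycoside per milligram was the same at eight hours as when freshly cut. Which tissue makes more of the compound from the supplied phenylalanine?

Your data point to the epidermis, and you can compare the incubations directly.

Separated tissues mislead when they lose their metabolites in the medium. Lupin epidermis, for example, can look inactive because its alkaloids disappear within hours, and the answer there is to feed an intact leaf and peel at harvest. Both of your tissues kept their unlabeled glycoside, so that loss is absent. Their continued protein synthesis also shows that they stayed active. Go ahead with the samples you have.

1. Divide each peak area by the internal standard area and the tissue mass.
2. Plot labeled glycoside against time, and fit a slope over the linear range for each tissue from each plant.
3. Compare the slopes, pairing tissues by plant.
4. Report precursor labeling and product labeling alongside them, each as 100 × labeled / (labeled + unlabeled).

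Because the tissues sat apart, the peels cannot have imported labeled product from the green tissue. State that the epidermis converts more of the supplied phenylalanine into this glycoside under your incubation conditions.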